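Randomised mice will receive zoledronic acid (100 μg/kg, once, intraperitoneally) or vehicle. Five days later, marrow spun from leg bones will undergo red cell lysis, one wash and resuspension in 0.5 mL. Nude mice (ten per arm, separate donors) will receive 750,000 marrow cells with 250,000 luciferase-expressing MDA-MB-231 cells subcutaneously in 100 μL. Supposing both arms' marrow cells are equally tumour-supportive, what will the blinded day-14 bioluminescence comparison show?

If the marrow cells are equally supportive, I need something else in the inoculum to separate the arms, and the obvious candidate is zoledronic acid itself. It can inhibit MDA-MB-231 cells directly, although that generally takes sustained exposure at micromolar concentrations. So how much could come along?

A 20 g donor receives 2 μg, or about 7 nmol. The drug leaves the circulation within hours, either binding bone mineral or passing into urine, so by day five very little is free. Spinning out the marrow leaves nearly all the mineral behind. As a rough estimate, I'll put half the dose in the skeleton and a fifth of that in the harvested bones, giving 0.7 nmol. If 1% of this survives collection, lysis and washing, inside cells or on bone fragments, I have 7 pmol in the suspension. Each recipient gets 750,000 of perhaps 30 million cells, so about 0.2 pmol in 100 μL, or 2 nM.

That is around a thousandfold below directly inhibitory concentrations, even assuming that all of it is released and none diffuses away from the injection site. A tenfold error in my carryover estimate would still leave a wide margin. A single wash wouldn't remove drug held inside phagocytes, but I have already allowed for that, and any resulting change in those cells' support for the tumour is excluded by the supposition.

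I therefore expect similar day-14 bioluminescence in the two arms, with overlapping signals and no systematic reduction in mice given marrow from treated donors. Individual tumours will vary, but residual drug is very unlikely to make equally supportive marrow look suppressive.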